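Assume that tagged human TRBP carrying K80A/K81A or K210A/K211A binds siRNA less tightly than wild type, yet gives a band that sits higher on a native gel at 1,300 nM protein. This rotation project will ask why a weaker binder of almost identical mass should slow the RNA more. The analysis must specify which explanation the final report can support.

The slow migration comes from additional protein copies. Both mutants form siRNA complexes well beyond 1:1, and these increase in size with protein concentration. What joins the copies remains unresolved. Domains lacking RNA might stick to one another, or the substitutions might cause aggregation independently of RNA.

We will first document growth in our preparations by Superdex 200 chromatography in 150 mM NaCl. Each mutant and wild type will be loaded at 330, 650 and 1,300 nM with 300 nM siRNA, and free siRNA will serve as a reference.

Matching protein-only runs will carry the most weight for our question, because a gel that detects labeled RNA cannot see assembly without it. Enlargement only with siRNA would indicate that RNA promotes assembly, without identifying the contacts. Enlargement without siRNA will prompt us to try fresh purification or another substitution first.

The report will attribute slow bands with oversized peaks to extra protein, present the contacts as hypotheses, and pair each apparent Kd with a size instead of a domain energy.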